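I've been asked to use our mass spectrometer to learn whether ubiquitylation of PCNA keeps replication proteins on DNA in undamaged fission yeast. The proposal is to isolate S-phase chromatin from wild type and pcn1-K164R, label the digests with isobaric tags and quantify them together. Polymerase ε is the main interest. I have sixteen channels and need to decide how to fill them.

I must give half the channels to rad18Δ and rad18Δ K164R. That makes four matched strains with four independent cultures each. K164R lowers DNA-bound Polε, while deleting the ubiquitin ligase Rad18 does not, so extra replicates of the original pair would only make a misleading attribution look more precise. Other groups' findings are mixed, and this layout lets me check ours directly.

I'll follow S-phase entry and progression separately so that the harvests are comparable. For each protein, I'll credit Rad18-dependent PCNA ubiquitylation with just the depletion seen in both single mutants, on condition that the double is no more depleted than K164R. Any further loss in K164R goes down as unexplained, since the ratios can't say why it happens.

PCNA itself belongs on my shortlist, because less of it sits on DNA without Rad18. Those cells also have more single-stranded gaps and delayed late regions, so unchanged Polε wouldn't mean that ubiquitylation does nothing.

I'll request the two extra strains and make rad18Δ against wild type the primary contrast.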